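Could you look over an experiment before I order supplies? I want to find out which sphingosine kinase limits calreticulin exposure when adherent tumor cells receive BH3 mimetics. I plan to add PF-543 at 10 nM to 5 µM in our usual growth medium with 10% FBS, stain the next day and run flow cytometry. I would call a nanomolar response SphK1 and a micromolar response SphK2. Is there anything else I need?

Order delipidated FBS and use it at 5% for treatments from your very first run. Ordinary FBS delivers sphingosine-1-phosphate (S1P), which may replace what SphK1 stops making. You could then need micromolar PF-543 and wrongly credit SphK2.

Let the cells settle for 24 hours in complete medium, then wash and switch them. Keep a comparison set in 5% ordinary FBS, preferably of the same lot. Keep the stimulus below maximal in both. For delipidated wells, try 0.25 µM ABT-263 plus 0.125 µM AZD-5991. Apply your titration with and without mimetics for 20–24 hours, and divide each combination reading by its own medium's mimetics-only reading.

An increase at 100 nM in delipidated serum argues that SphK1 inhibition suffices under those conditions. Lean toward SphK2 or off-target activity only if the micromolar requirement remains there with SphK1 inhibition verified.

Support for this masking is limited, and delipidation changes more than S1P. Check whether albumin-bound S1P, matched to your ordinary medium, reverses the increase, and do your genetic confirmation in delipidated serum too.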